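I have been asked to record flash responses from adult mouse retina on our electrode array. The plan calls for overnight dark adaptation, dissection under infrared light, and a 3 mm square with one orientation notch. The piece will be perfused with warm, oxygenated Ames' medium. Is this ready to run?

Bleached photopigment would be the obvious fear, but the infrared illumination deals with it.

What makes me pause is working on live cells immediately before judging their health, since handling can itself depress function. Certain yeast mutants die in the saline used to count them, probably from osmotic shock, and so seem less viable than they were.

For my notch to mislead me similarly, the tissue would have to turn a small cut into a widespread disturbance. Chick retina readily does: corners tend to launch depolarising waves called spreading depression, so it needs rounded pieces from never-folded areas.

But this is mouse retina, which normally tolerates squares and notches. I'll cut the square, notch it, mount it ganglion-cell-side down, and record as planned.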